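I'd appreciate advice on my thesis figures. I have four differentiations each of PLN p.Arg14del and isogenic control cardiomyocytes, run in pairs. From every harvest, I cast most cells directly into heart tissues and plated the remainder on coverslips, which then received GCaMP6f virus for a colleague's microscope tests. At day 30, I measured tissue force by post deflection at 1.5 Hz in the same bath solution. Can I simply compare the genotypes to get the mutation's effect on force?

Yes, the direct comparison is appropriate. GCaMP6f becomes a concern when it is expressed in the very tissues whose force you measure. Weeks of calcium buffering can then strengthen mutants and slightly weaken controls, making the disease look milder. In your protocol, the virus went only onto the coverslips. Your tissues never carried the sensor, so there is no reason to add vector arms or adjust their forces.

Convert deflection to force with your post calibration, and plot individual tissues by genotype and differentiation. Calculate R = mean mutant force / mean control force, and report 100 × (1 − R) as the percentage deficit.

For uncertainty, respect the pairing of your batches, since tissues from one harvest are not independent differentiations. One simple approach is to calculate the log force ratio for each pair, form a t interval around the mean of those four values, and transform back. Show absolute forces alongside the ratio, and state the age, pacing rate and bath calcium. You can present the result as the mutation's effect in this genetic background.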